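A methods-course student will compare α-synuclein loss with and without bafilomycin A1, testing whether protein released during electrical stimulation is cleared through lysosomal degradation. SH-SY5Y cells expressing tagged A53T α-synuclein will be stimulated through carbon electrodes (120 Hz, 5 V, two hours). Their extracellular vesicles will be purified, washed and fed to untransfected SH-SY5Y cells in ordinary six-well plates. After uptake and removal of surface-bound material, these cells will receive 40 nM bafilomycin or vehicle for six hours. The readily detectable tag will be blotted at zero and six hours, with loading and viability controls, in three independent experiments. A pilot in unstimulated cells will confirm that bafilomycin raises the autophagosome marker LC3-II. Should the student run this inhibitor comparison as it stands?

The comparison asks whether tagged protein already inside recipient cells disappears more slowly when lysosomal acidification is blocked. It requires that bafilomycin work in those cells and that nothing else plausibly explain extra retention.

Electrical stimulation is the first concern, since two hours at 5 V could generate pH changes and reactive electrode products that disturb lysosomes or damage the drug. However, only the donor cells meet the electrodes. The vesicles are purified and washed, and the recipients are treated in ordinary plates, so the drug never encounters the stimulation medium. Any change to the vesicles themselves is shared by both arms. The pilot in unstimulated cells therefore matches the cells that receive the inhibitor, and a rise in LC3-II would support activity at this dose.

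Bafilomycin could also alter uptake, but it is added after uptake and removal of surface material, so both arms start with the same load. Continued synthesis cannot replenish the signal, because the recipients are untransfected and the tag distinguishes delivered protein from their own α-synuclein.

Loss might occur without degradation. Cell division would dilute the tag relative to the loading control, but with a doubling time of a day or more, this amounts to at most about 16% in six hours, and only the difference between arms matters. Cell death is covered by the viability controls. Re-release is possible, but bafilomycin tends to promote secretion of endolysosomal contents, which would reduce retention and so work against a positive result.

Finally, the tag is readily detectable, and the zero-hour sample will show whether enough is lost in vehicle for protection to be measurable. Little loss would mean that the window was uninformative, which the design can itself reveal. Reproducibly greater retention with bafilomycin would support a lysosomal contribution to clearance in recipient cells, without implying that this is the only route.

None of these risks undermines the comparison. The student should run it as planned.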